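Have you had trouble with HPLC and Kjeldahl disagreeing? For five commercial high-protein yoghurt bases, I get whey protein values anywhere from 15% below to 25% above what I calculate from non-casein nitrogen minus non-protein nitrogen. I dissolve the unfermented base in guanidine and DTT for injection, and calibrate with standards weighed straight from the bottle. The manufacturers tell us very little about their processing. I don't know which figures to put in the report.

Disagreement is expected here, because the methods measure different things. Guanidine and DTT let HPLC see both native and denatured whey protein, whereas non-casein nitrogen minus non-protein nitrogen covers only protein soluble at pH 4.6. I'd report the HPLC figures, after correcting the calibration, as "total β-lactoglobulin plus α-lactalbumin", and list the Kjeldahl figures separately as "protein soluble at pH 4.6".

Three things probably explain the spread:

- Heating makes HPLC read higher, since denatured whey protein precipitates with casein and escapes the Kjeldahl figure.
- Other soluble proteins make Kjeldahl read higher. It counts proteose peptones, minor whey proteins, some caseinomacropeptide from sweet whey and any unprecipitated casein. Dilute to about 3% protein and check the final pH, as these bases buffer strongly.
- Standards weighed from the bottle contain water and salts, inflating all your HPLC results. Check the stocks at 280 nm, where 1 mg/mL in a 1 cm cell reads about 0.96 for β-lactoglobulin and 2.0 for α-lactalbumin, then rescale.

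The quickest check is to inject each pH 4.6 filtrate using your usual preparation. After allowing for dilution, whole base minus filtrate estimates denatured whey protein, while extra peaks show what else Kjeldahl counted.

If a base gives smeared peaks, suspect lactosylation or cross-linking, check it by reducing SDS-PAGE and mark its value as approximate. Do the same if κ-casein is unusually low, since some bases are treated with transglutaminase, which can inflate the whey peaks, probably because cross-linked protein elutes under them. State in the report that the processing histories were unavailable.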